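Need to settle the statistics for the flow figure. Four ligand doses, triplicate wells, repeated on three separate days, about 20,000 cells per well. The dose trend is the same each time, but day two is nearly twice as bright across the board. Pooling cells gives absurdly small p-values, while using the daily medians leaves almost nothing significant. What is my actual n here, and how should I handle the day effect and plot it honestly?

Your n is three independent experiments, with wells as technical replicates. The daily medians probably look unconvincing because your test counts the day-to-day brightness shift as noise, so analyse them on a log scale with day as a block.

1. Take each well's median fluorescence, log2-transform it and average the triplicates, giving twelve values. A twofold brighter day now becomes a simple offset.

2. Fit a model with dose and day as factors. In Prism, this is repeated-measures one-way ANOVA matched by day, assuming sphericity.

3. If your question is whether the response changes with dose, make a trend test the primary analysis. Use log dose if the response is roughly linear on that scale, or dose rank if one dose is zero. If you need each dose compared with control, use Dunnett's test within the blocked model.

4. Report back-transformed fold changes with 95% confidence intervals. Avoid setting each control to one and then running an ordinary ANOVA, since that gives the control zero variance.

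5. Plot all twelve values on a log axis, coloured and joined by day. Parallel lines will show how reproducible the effect is, day two included.

The legend could read, "Points are geometric means of triplicate well medians from three independent experiments, analysed with day as a blocking factor."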